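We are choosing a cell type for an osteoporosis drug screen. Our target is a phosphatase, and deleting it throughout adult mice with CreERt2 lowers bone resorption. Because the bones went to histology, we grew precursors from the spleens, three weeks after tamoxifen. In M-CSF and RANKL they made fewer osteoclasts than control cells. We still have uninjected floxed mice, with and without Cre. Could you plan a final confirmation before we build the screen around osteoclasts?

Most people would first repeat the spleen cultures with more mice and carefully matched cell numbers. That would repeat the ambiguity. Your precursors spent three weeks in a mutant body, where altered stroma, cytokines or hormones could have changed their responsiveness or abundance. Those changes can persist in defined medium and could explain the entire deficit. You might then screen a cell type in which the phosphatase does nothing relevant.

Remove the gene after the cells have left the animal.

1. Grow splenic macrophages from your uninjected Cre-positive mice and their Cre-negative littermates.
2. Divide each preparation between vehicle and 4-hydroxytamoxifen before adding RANKL, so that both halves share one history. Begin with 300 nM for 72 hours, adjusting for deletion and survival in spleen cells.
3. Verify target loss by genomic qPCR or immunoblot. A sensitive reporter can exaggerate deletion.
4. Differentiate the cells, including submaximal RANKL to avoid saturation and M-CSF alone as a negative control. Measure TRAP-positive multinucleated cells, secreted TRAP and hydroxyapatite resorption.
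5. Calculate treated minus vehicle for each mouse. Subtract the Cre-negative mean from the Cre-positive mean to remove the drug's own effect. Compare the confidence interval with your original deficit.

If the deficit returns, an osteoclast screen has support. If deletion is efficient and the interval excludes a deficit of that size, action in other cells becomes the better explanation, and lineage-restricted Cre lines can locate them. Consider deleting paralogues together before abandoning the family. An inhibitor cannot settle this, because it may hit other proteins.

Evidence for such carry-over comes from mouse marrow and one kinase family, so this experiment is your check on whether it applies to spleen. It can miss roles in earlier progenitors or roles needing signals absent from culture. For now, report only that spleen cells from knockout mice have reduced osteoclast-forming capacity.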